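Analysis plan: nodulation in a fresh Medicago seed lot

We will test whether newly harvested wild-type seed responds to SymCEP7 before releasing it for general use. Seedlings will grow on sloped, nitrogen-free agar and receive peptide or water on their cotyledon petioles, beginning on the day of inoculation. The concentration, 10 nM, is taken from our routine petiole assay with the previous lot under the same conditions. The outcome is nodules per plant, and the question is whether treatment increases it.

The working concentration was established on petioles, the same site that we will treat. Borrowing a dose causes trouble when it comes from root application. The root optimum of about 1 µM reduces and delays nodulation when placed on the shoot, probably because the endodermis no longer limits access. Our route, peptide, species and conditions are unchanged, so we will use an ordinary two-group comparison without a new dilution series.

1. We will randomly assign plates to 10 nM peptide or water, with about 24 plants per treatment spread over several plates. Shoots will be kept clear of the agar.

2. Four-day-old seedlings will receive 10 µl on the cotyledon petioles, topped up to that volume daily for five days without runoff. A second person will check the dilution, because promotion is lost at 100 nM.

3. The first droplet will be applied at inoculation. The 48-hour pretreatment needed for root delivery is unnecessary here.

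4. A scorer unaware of treatment will count nodules at 14 days after inoculation as the primary outcome. Counts at 7 and 10 days will show any delay. Dead or contaminated plants will be excluded and reported, while healthy plants without nodules will count as zeros.

5. Because plates are the randomised units, we will compare plate means with Welch's t-test. We prespecify a one-sided test at the 5% level, with the alternative that peptide gives more nodules, since we are replicating established conditions. We will also report the mean difference and its two-sided 95% confidence interval.

6. We will repeat the experiment with an independent sowing and fresh dilutions, and report both runs.

7. We will release the lot if both runs show promotion. Otherwise, we will check the stock and retest beside the previous lot, including lower doses, before calling the seed unresponsive.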